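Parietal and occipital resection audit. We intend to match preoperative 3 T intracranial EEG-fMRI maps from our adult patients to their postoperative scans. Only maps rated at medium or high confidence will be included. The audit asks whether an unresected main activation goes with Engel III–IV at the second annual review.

1. Record which significant clusters each cavity includes, because the main peak alone misleads. Sparing it predicts failure when no cluster is resected, yet patients often fare well after losing a lesser one.
2. Count outcomes for those two situations separately, entering each patient once with resection volume. Other labs' results are mixed, so our own must support any prediction.
3. Test only "main peak inside the cavity" against "no cluster resected", using Fisher's exact test. Enter partial matches as indeterminate, since calling them expected failures would raise false alarms.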